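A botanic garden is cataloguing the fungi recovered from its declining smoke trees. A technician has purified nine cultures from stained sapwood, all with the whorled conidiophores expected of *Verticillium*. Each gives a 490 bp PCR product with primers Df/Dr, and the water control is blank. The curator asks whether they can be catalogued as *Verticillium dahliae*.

A band shows only that two primers bound a certain distance apart. Any fungus permitting that binding gives the same band, and with Df/Dr these can include the lookalike *Gibellulopsis nigrescens*, *V. isaacii* and *V. longisporum* A1/D1. Appearance and hosts overlap too, so their agreement leaves the name presumptive. The missing information lies in the bases themselves. Therefore, sequence each culture's ITS with ITS1/ITS4 and build a tree with authenticated *Verticillium* and *G. nigrescens* references. Accept cultures that group with *V. dahliae* once a controlled, negative A1f/A1r PCR excludes *V. longisporum*, which can share its ITS.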